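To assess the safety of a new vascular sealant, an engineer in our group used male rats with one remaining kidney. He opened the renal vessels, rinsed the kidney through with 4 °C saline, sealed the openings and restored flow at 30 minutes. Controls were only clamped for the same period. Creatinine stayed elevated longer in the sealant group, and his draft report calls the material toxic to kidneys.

The rinse could be responsible. Cold saline can injure a rat kidney more severely, and for longer, than a mild 30-minute warm clamp. He should compare sealant with sutures using the same flush in both groups, choosing a preservation solution such as histidine-tryptophan-ketoglutarate at 4 °C. That fluid does less damage, particularly when this cold, whereas saline is about equally harmful at 4 and 15 °C. Evidence is sparse and inconsistent across laboratories, so he should check by adding a sutured, saline-rinsed group and following creatinine through day 5.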